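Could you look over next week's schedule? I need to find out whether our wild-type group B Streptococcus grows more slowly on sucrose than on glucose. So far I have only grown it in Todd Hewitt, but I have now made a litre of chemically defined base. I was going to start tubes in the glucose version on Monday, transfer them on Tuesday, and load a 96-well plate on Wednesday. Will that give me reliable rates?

Acclimatizing cells in the test medium is customary, but here it can change their genotype. Defined medium can favour mutations in *fabT*, which encodes the repressor of fatty acid synthesis. Mutants may reach a fifth of the population or more within one to three overnights, so even Monday's tubes are a risk.

Use this schedule instead.

1. On Monday, streak on Todd Hewitt agar.
2. On Tuesday, start three single-colony overnights in Todd Hewitt broth.
3. On Wednesday, dilute into fresh broth, harvest around OD600 0.4, and freeze reference pellets.
4. Wash twice in sugar-free base, then load at about 0.05 with sucrose, glucose or no sugar.
5. Fit the straight stretch of log OD after the first doubling or two, reporting lag separately.
6. Sanger sequence *fabT* from the references and each condition's final cultures, without picking colonies. Double peaks or overlapping traces suggest mutants, although variants below about 15–20% can hide.

Your strain and recipe may behave differently, as the evidence is narrow. To find out, sequence triplicates after one and three passages in both media.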